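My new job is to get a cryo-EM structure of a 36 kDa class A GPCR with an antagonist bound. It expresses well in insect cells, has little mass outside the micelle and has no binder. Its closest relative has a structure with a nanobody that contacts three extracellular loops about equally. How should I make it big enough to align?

Whatever I attach will steer the alignment, so movement at the attachment would smear the receptor. That probably explains why a BRIL fusion can disappoint on a small carrier, where borrowing a relative's nanobody epitope can do better.

Borrowing, though, requires an epitope carried mainly by one short loop. This one is spread over three, so there is no single segment to move. BRIL, meanwhile, has an established record with inactive receptors of this class.

I'll take the usual route. I'll replace the third intracellular loop with BRIL, joined helically to helices 5 and 6, confirm antagonist binding, add the anti-BRIL Fab, and purify the complex for grids.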